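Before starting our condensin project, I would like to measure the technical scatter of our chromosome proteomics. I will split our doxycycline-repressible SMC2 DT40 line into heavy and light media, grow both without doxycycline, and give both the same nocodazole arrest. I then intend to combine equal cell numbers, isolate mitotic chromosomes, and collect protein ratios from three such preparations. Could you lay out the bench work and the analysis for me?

The standard approach is to combine equal cell numbers and purify once, and its weakness is that it can distort ratios when one population has been perturbed. With SMC2 depleted in one DT40 culture, its chromosomes appear to lose nearly half their core histones, and scaling to H4 alone does not repair the comparison. That case requires separate isolations combined at equal DNA.

Neither of your cultures receives doxycycline, however. They are the same cells with the same arrest, differing only in label, so whatever affects chromosome yield should affect both alike. A shared isolation suits you because both labels experience the same handling.

1. Grow the cultures in matched media until labeling is essentially complete, and verify incorporation on a sample of heavy cells alone.
2. Arrest them side by side and score the mitotic index. Aim for at least 80% to avoid contaminating nuclei.
3. Count both cultures carefully and combine equal numbers.
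4. Isolate chromosomes from the mixture, then digest and analyze them as one sample.
5. Inspect the core histone ratios before normalization, as you would for any chromosome sample. Expect values near one. If they are offset here, look at counting, labeling, and the arrests.
6. Convert the protein ratios to log2 values, center them on the median, and calculate their standard deviation. Examine weak and strong signals separately, since poorly measured proteins usually scatter more.
7. Repeat for the other two preparations and compare the spreads.

The result describes the noise of a shared isolation. If your later depletion experiments require separate isolations, those will carry additional handling error that this estimate leaves out. For the present measurement, mix the cells before isolation as you planned.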